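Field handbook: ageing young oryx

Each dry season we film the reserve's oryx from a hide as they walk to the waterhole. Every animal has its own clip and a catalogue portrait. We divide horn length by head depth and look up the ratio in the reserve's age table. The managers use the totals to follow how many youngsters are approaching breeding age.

1. Search the whole clip, even if the portrait looks side-on. Tilt is hard to see without neighbouring frames.
2. Measure where the horn is most nearly perpendicular to your line of sight. Apparent length is true length times the cosine of tilt out of the image plane, so 25 degrees removes about a tenth and can make an animal score too young.
3. If only a portrait survives, pool into broad age classes, which leave fewer boundaries to cross. Report that ages probably skew young, so managers do not overcount youngsters.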